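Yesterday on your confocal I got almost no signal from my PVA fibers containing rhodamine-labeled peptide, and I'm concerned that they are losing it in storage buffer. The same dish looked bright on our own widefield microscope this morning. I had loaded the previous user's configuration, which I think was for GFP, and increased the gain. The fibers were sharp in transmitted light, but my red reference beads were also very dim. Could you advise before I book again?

The GFP configuration is almost certainly the problem. Your red beads were dim too, and the same dish was bright on widefield afterward, so nothing here suggests peptide loss. A 488 nm laser excites rhodamine poorly, and a GFP detection window rejects most of its emission, which extra gain can't recover.

Next time, load a rhodamine, TRITC or Alexa Fluor 555 configuration. Use the 561 or 543 nm laser with the matching dichroic, collect roughly 575 to 650 nm, and set the pinhole to one Airy unit. Start around 1 to 2% laser power with moderate gain, increasing gradually while avoiding saturation.

Image the beads first. If they are still dim, ask staff to check the laser and light path before spending time on your sample. Once they look bright, move to the fibers, opening the pinhole a little if needed, and save the configuration under your own name. A half-hour booking should be enough, and an unlabeled mat is useful for judging background.

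If you also want to check retention over longer storage, read the buffer on a plate reader against fresh buffer and image a rinsed mat at fixed settings over several days. There's no need to wait for that before rebooking.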